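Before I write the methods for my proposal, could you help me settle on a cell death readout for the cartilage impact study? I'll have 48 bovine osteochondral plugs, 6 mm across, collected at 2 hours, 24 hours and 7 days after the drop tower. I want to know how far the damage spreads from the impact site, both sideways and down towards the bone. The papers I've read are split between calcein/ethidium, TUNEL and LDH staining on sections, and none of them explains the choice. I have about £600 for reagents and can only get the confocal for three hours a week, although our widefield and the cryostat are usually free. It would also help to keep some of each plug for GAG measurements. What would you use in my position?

I'd use MTT staining followed by cryosections with a DAPI counterstain. It maps the full cartilage width and depth on your widefield, and you can stain and freeze plugs on schedule and section them in batches. LDH activity can persist for up to 36 hours after death, so it could underestimate damage at both 2 and 24 hours.

MTT's weakness is that it must diffuse into living tissue, so first check that a fresh plug stains throughout. Calcein/ethidium also detects early damage but needs imaging the same day, so use your confocal hours to check fresh slices from two or three plugs per time point. If early death becomes your main question, use it throughout on 0.5 mm slices on the widefield. I'd skip TUNEL, which is costly and doesn't reliably distinguish apoptosis from necrosis after impact.

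For the methods, I'd propose the following:

- Bisect each plug through the impact centre with a fresh blade and remove the cartilage at the bone to avoid decalcification.
- Weigh and freeze one half for papain digestion and the DMMB assay. Save the medium to measure GAG release too.
- Incubate the other half in 0.5 mg/mL MTT for three hours at 37°C with shaking. Rinse, freeze in OCT and store at −80°C.
- Cut three spaced 10 to 20 µm vertical sections, fix in formalin and counterstain with DAPI.
- Score formazan-positive cells as live and those with only a nucleus as dead, in 250 µm lateral bins within the superficial, middle and deep zones.

If MTT stains unevenly, use calcein/ethidium throughout, with LDH as an option for day 7 maps. For LDH, stain unfixed, MTT-free sections at pH 8 with about 60 mM lactate, 1.75 mg/mL NAD and 3 mg/mL nitroblue tetrazolium in buffered Polypep, piloting one to three hours at 37°C. Rinse, fix and counterstain with ethidium.

Include unimpacted plugs at every time point and a control killed by snap-freezing and thawing twice, then 24 hours in PBS at 56°C. Report live cells per mm² too, because dead nuclei can disappear by day 7. The reagents should fit £600, but price the Polypep before adding LDH.

Coring kills roughly the outer 100 to 200 µm, so exclude that rim and use a 2 to 3 mm impactor to leave room for measuring sideways spread.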